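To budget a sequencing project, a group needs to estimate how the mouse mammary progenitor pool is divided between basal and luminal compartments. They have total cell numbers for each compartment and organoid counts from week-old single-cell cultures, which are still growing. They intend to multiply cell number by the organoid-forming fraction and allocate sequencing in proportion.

**1. Why might the allocation be wrong?**

Small luminal clones escape notice, which can roughly halve the estimated luminal pool and shift the budget towards basal cells.

**2. Which frequency belongs in the calculation?**

Replate every well individually into a colony assay, even where nothing is visible. Multiply the proportion yielding colonies by that compartment's cell number, then allocate using these totals of culture-responsive progenitors.

**3. Should prolific clones count extra?**

No. Each came from one founder. List output, meaning colonies divided by fraction plated, as a separate measurement.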